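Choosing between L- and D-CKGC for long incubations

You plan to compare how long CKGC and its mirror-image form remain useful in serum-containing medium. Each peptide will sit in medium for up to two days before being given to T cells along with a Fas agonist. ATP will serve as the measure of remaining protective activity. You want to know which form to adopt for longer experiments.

The first thing most people try is ordering both forms by sequence and treating low ATP as evidence of degradation. Such orders generally arrive uncapped, and both uncapped forms are reported to injure cells severely. Low ATP could then reflect either lost protection or harm from the stock. With caps and dithiothreitol (DTT) pretreatment, CKGC does protect one human T-cell line against Fas, and the capped D-form protects it too.

1. Specify N-acetylation and C-amidation for both forms and for a serine control. Read each certificate to confirm the ends.

2. Pretreat all three with DTT in water at 37°C for 30 minutes. The stated concentrations are 4.5 μM during this step and 0.2 μM in culture. That could reduce only a small fraction of the peptide, so a unit error is possible. Whichever amount you choose, equalize final DTT in the controls.

3. Before admitting any uncapped stock to the comparison, plate it without Fas agonist at 10–600 μM. Prepare it as you will use it, including the time in medium, and keep your planned cell density and exposure. Compare ATP and dead-cell staining with vehicle of the same pH and DTT content.

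4. Keep that stock if viability at the working dose is about 90% of vehicle or above. Otherwise, put it aside and run fresh capped peptide through the same test. The replacement needs testing because impurities or oxidation products, rather than free ends, might be behind the damage.

5. Confirm that freshly prepared peptide protects your cells. For the L-form, try 600 μM, which holds ATP near unchallenged levels in the responsive line.

6. Run the ageing series with peptide-only wells at every time point, so that emerging toxicity can be told apart from fading activity.

Base the comparison on the capped pair, and adopt whichever protects longer without harming unchallenged cells.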